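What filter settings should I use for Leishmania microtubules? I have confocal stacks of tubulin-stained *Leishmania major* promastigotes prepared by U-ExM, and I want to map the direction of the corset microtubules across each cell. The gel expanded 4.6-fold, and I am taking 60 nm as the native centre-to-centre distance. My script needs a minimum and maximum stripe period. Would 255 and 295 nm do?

**Best answer:** Get those limits from your images, because that window could exclude the corset altogether. Expanded *L. major* corsets have periods of roughly 310–470 nm, above your predicted 276 nm.

Parts of one cell can enlarge by different amounts, probably because their composition differs. In *Trypanosoma brucei*, the gel, cell length and round axonemes can all indicate about 4.7-fold while corset microtubules sit about 300 nm apart, an apparent sixfold expansion. That factor does not transfer between species or protocols, so find your own.

Pick about ten flat patches near the coverslip and average only the planes containing the corset. Take each patch's 2D Fourier transform and search perpendicular to the microtubules over 0.8–2 times your prediction, or about 220–550 nm. Note the dominant band's limits, using period = 1/frequency. Inverse-transforming that band should restore the stripes, while inverse-transforming the remainder should largely lose them.

Then centre your script's window on the measured mean, wide enough to cover all the patches. Report that mean divided by 60 nm beside the gel factor.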